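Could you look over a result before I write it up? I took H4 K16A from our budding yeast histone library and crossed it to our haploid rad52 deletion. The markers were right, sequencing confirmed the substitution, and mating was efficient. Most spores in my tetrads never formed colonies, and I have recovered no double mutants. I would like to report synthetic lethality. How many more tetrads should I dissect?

Reporting now could turn a chromosome segregation problem into a false genetic interaction. Library stocks can become diploid while keeping their markers and mating normally. Crossed to a haploid, they give triploids whose spores mostly die, however many tetrads you dissect.

1. Measure the stock's DNA content by flow cytometry beside known haploids and diploids. Also check your tetrads, because death across all genotypes points toward ploidy.
2. Remake K16A, since even a haploid stock may hide secondary mutations. Transform the marked cassette into a fresh haploid with one H3-H4 locus replaced by a different marker and the other intact. Select the incoming marker, screen for loss of the resident one, and confirm by flanking PCR and sequencing.
3. Cross in the second locus deletion. Build a wild-type control identically, check ploidy, and freeze several independent isolates.
4. Repeat the rad52 cross with mutant and control, following both histone loci.

Claim synthetic lethality only if death tracks the double-mutant genotype while the other classes survive.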